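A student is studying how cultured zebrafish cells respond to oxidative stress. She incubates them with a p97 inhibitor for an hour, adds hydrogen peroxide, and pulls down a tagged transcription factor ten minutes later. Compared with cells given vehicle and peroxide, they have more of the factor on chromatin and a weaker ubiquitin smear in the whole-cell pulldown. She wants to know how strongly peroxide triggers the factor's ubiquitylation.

How can this pattern arise?

Prior p97 inhibition, like proteasome inhibition, probably ties up free ubiquitin before the stimulus comes. The lost burst can outweigh the conjugates trapped.

Does extra chromatin binding imply extra ubiquitin?

No. A protein can accumulate there while carrying less.

What should she measure?

She should harvest inhibitor-free cells early, divide ubiquitin signal by recovered factor, and normalize to unstimulated vehicle. Evidence from human cells is mixed and may not transfer, so she should check by running pretreated cells alongside, with and without peroxide, and blotting free ubiquitin.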